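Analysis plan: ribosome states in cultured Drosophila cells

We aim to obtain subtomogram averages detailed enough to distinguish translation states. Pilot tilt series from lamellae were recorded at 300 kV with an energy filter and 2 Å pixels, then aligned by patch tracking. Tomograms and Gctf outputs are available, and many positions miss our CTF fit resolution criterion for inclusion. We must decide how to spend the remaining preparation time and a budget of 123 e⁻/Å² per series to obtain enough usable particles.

We will spend the preparation time on thinner lamellae and collect at 3° increments. Concentrating the budget into fewer, brighter images is unlikely to bring more positions within our criterion. Across approximately 1–9 e⁻/Å², untilted fits become more confident without reaching appreciably finer resolution, which instead varies with local thickness.

For each pilot position, we will measure tomogram thickness and extract the fitted resolution at zero tilt relative to the lamella. Plotting one against the other will set the milling limit, provisionally 180 nm. Scores will be logged separately and will never substitute for resolution. Because that limit is a rule of thumb and the relationship is correlational, the first new batch must show both reduced thickness and extended fits before collection continues. Any dose comparison will be matched for thickness.

The increment is chosen for averaging. Over ±60°, it yields 120/3 + 1 = 41 images at 3 e⁻/Å². Steps of 5° or more weaken ribosome template matching, while finer steps appear to leave less signal for per-particle tilt refinement.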